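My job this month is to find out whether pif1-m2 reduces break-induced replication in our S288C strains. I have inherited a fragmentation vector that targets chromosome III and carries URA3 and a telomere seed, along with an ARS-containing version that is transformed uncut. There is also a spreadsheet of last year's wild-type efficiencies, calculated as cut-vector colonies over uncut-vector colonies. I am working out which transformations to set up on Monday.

Most people would reuse the uncut vector and test only the mutant. But a seed-bearing circle can give no pif1-m2 transformants despite needing no repair, leaving my ratio undefined or inflated. That is known for only one vector, so I will pilot ours. My denominator will be a URA3 CEN/ARS plasmid without telomeric sequence. I will transform each preparation separately with 100 ng of it and of cut vector, then divide cut-vector colonies by control colonies, correcting for fractions plated. I must remeasure wild type too, because changing controls shifts the ratios.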